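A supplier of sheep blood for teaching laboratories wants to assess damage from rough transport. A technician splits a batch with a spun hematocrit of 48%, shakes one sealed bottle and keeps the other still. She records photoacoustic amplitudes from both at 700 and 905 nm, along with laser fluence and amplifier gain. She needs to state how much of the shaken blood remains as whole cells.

When cells burst in concentrated blood, its near-infrared photoacoustic signal weakens roughly in proportion, even though its hemoglobin content is unchanged.

**Question 1. Why can she not treat the signal as a measure of all the hemoglobin in the bottle?**

Doing so assumes that releasing hemoglobin has no effect on amplitude. Released hemoglobin continues to absorb, but lysis also reduces scattering, which may shorten light paths and lessen heating near the surface. The explanation remains open. In practice, apparent hemoglobin behaves like the hematocrit of whole cells. She therefore needs the still bottle to distinguish damage from a batch that began with fewer cells.

**Question 2. How should she calculate the result?**

She keeps the measuring geometry identical and divides each peak-to-peak amplitude by fluence and gain. For each bottle, she looks up the extinction coefficients and solves these equations together:

P700 = εHb(700)·a + εHbO2(700)·b

P905 = εHb(905)·a + εHbO2(905)·b

Adding a and b yields T for the shaken bottle and T0 for the still one. Whole-cell hematocrit is 48% × T/T0, and the lysed share is 1 − T/T0. A ratio of 0.75, for example, would imply a hematocrit of 36% and a quarter of the cells lysed, before correction.

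**Question 3. What must she do before trusting that figure?**

She must calibrate for sheep blood, because the relation rests on little evidence and may differ between species. She fully lyses and clarifies some of the still blood, then combines it with intact blood to span 0–30% lysis. Fitting calculated against prepared lysis lets her correct the unknown, which matters most at high damage, where overestimation is likely. An independent hemoglobin assay confirms that clarification did not discard pigment and imitate the effect. Lastly, she compares her answer with a spun hematocrit and repeats the standards to learn her detection limit, expecting that lysis of around 5% may go unnoticed.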